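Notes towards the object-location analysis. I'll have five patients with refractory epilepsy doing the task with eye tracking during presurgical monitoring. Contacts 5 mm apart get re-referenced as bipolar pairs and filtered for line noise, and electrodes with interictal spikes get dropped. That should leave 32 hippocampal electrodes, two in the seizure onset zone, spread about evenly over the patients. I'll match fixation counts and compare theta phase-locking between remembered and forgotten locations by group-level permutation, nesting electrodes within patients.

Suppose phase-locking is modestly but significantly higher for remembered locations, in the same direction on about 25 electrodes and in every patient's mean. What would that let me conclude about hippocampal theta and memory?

I could conclude that, in these patients, hippocampal theta phase is more consistently aligned to fixations for locations that are remembered than for those that are forgotten. This is a modest association with memory, and it would not establish that the alignment causes remembering.

The main thing to consider is whether epileptic tissue could be producing it. For that, abnormal activity would have to differ between remembered and forgotten trials and do so across most of the recordings. Electrodes with interictal spikes are already excluded, and only two of the remaining 32 lie in the seizure onset zone. Even if both favoured remembered locations, about 23 others would still point the same way, and two electrodes cannot account for the direction in all five patients. Each electrode also serves as its own control, so stable differences in tissue health are shared by the two conditions.

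The rest of the design supports the reading. Matching fixation counts equalises the upward bias that phase-locking measures have in small samples. Bipolar referencing suppresses distant and shared signals, making a local source likely. Nesting electrodes within patients avoids treating them as 32 independent people, and the agreement among patient means shows that no one person carries the effect.

I would report the effect size with all five patient means, and state that stronger fixation-related hippocampal theta phase-locking accompanies successful memory for object locations.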